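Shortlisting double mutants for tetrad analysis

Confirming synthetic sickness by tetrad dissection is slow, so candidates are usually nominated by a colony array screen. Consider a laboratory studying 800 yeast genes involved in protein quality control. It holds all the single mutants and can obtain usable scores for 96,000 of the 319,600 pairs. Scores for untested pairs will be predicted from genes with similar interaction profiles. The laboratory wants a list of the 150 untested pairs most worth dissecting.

The shortlist depends on the predictions, and these depend on which pairs are screened. Random scattering seems safest, but with N genes and measured fraction f, two genes share only about Nf² partners, here 72. Crossing a reference panel against every gene provides about N(1 − √(1 − f)), here 130, at equal cost. The extra overlap probably makes similar genes easier to identify.

1. Calculate coverage after failed crosses. Prefer a panel at 50% or less, and scatter at 60% or more. The interval between is unsettled. This laboratory has 30%.
2. Reserve validation measurements, say 2,000, and take the largest m for which m(N − m) + m(m − 1)/2 fits the rest. Here m is 127, requiring 93,472 pairs.
3. Select the panel randomly and cross each member with every other gene, including fellow members. Draw the validation pairs randomly from among nonpanel genes.
4. Rank each gene's neighbors by Euclidean distance over shared partners, adjusting for their number.
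5. For pair A–B, collect A's scores with the five nearest neighbors of B measured against A, and the five converse scores. Add 25 scores between A's neighbors and B's neighbors, descending both rankings to skip gaps.
6. Fit a linear regression to measured scores using these 35 features, and predict the missing pairs.
7. Correlate predictions with the validation scores, which must stay out of all similarities, features and fitting. Cross-validation on panel pairs alone may misrepresent the untested block.
8. If agreement is adequate, shortlist the most negative predictions.

Negative interactions are easier to predict than positive ones, but accuracy declines at low coverage, and genes resembling no panel member may be poorly served. Network and genomic features are worth adding to a map this sparse.

The panel's advantage has not been consistent across laboratories. Where a comparable dense map exists, estimate that advantage before committing by masking the map repeatedly under both designs.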